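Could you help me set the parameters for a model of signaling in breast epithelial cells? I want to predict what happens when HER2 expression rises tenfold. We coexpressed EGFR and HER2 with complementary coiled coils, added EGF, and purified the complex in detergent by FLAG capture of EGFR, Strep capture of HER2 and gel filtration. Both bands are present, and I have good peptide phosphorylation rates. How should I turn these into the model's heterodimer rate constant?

The EGF you added also drives EGFR homodimerization, which is much stronger than pairing with HER2. Even after your three columns, homodimers could make up about half the pool. Evidence for that proportion is thin, so establish your own before modeling.

1. Measure the EGFR:HER2 molar ratio, R, in the assayed pool by quantitative mass spectrometry. If only these two dimers are present, the heterodimer fraction is f = 2/(R + 1).
2. Assay EGFR homodimers under matching conditions.
3. Assuming independent contributions, calculate k_hetero = [k_obs − (1 − f) × k_homo]/f, with all rates expressed per dimer.
4. Compare this with a preparation in which a flexible linker replaces EGFR's dimerization arm, precursor residues 266–281. This disrupts homodimers while sparing HER2 binding and phosphorylation. Recheck R, because the variant is unvalidated for purification and kinetics.

Carry the uncertainty in f through your simulations. At f = 0.5, the true constant could be anywhere from zero to twice your measured rate. Even corrected, it describes tethered receptors in detergent, so model their transient association in cells separately.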